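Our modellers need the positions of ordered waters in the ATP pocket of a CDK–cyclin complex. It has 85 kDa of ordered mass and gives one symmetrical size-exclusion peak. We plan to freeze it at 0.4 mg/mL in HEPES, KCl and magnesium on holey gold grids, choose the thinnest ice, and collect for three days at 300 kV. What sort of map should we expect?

That depends on something your plan leaves to chance, which is how the molecules lie in the film. An average of many images is sharp in all directions only if the images cover enough angles. When most particles face one way, probably because that face clings to the boundary with air, extra images mostly repeat what you already have.

Complexes like yours can be extremely biased in plain buffer, and a clean column peak cannot predict it. You may well get handsome 2D classes and a map drawn out along one axis. Water peaks would blur into their neighbours, and your modellers might treat occupied sites as empty.

I would deal with this in the sample, because a single view tilted by 30° still covers only half of Fourier space. Obtain the lysine-rich, 21-residue cryo-EM additive peptide that resembles the start of cyclin B1, and add it on ice to 200 µM. It can make about 2.3 Å attainable at your present protein concentration, although experience with it is limited. Freeze an aliquot without it, take at least 500 movies of each, and compare angular distributions and directional resolution after 3D refinement. Start the three days only when views are broad and the density has no streaks.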